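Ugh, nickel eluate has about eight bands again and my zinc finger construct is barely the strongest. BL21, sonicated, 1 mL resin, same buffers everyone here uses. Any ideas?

My bet is too much resin for too little target, leaving room for host proteins. Try 0.25 mL, load with 20 mM imidazole and 500 mM NaCl, wash with 20 column volumes at 40 mM, then elute in steps up to 300 mM.

Run an anti-His blot on the eluate, pellet and flow-through. Several smaller positive bands mean degradation or truncation, so work cold with EDTA-free inhibitors, or try Rosetta for rare codons. If most of your protein is in the pellet, induce overnight at 18°C with 100 µM zinc sulfate in the medium. Shared buffers may not suit zinc fingers either, so omit EDTA and include 1 mM TCEP.

If it's still messy and your fingers bind DNA, a heparin column with a salt gradient usually cleans them up well. If the target keeps flowing through nickel, 0.2% sarkosyl in the unspun lysate overnight at room temperature may improve capture. Zinc fingers may not tolerate that, so test a portion and check activity after dialysis.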